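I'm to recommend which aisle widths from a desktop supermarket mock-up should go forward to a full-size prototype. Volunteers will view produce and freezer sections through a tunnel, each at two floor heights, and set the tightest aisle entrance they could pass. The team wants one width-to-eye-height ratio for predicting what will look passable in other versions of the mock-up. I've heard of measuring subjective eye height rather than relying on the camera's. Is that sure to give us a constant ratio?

No, it isn't sure to. The measurement is workable, but it hasn't been shown that people scale width to subjective eye height. Size cues that stay put, perhaps our shelves and packages, could instead be limiting how much the judgments change.

I still need the measurement. Camera height minus floor rise presumes that eye level is seen at the vanishing point. With a screen and tunnel it can be well above that in one scene and well below in another, and it goes up when the floor does. So I can't borrow a correction factor. I need a value for each volunteer in each section at each floor height.

I'll run the width task first. Then, without altering posture or viewing geometry, I'll hold the entrance at 90 cm and have the volunteer bring a thin horizontal line to where eye level seems to be. I'll average eight settings per condition, four descending from the top and four ascending from the bottom. Scenes will come in random order, along with an empty screen to tell me about bias that isn't due to the shop.

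For each average I'll take h, its height on the screen above the foot of the entrance in that same condition. With the screen vertical at distance d and the entrance simulated at D, subjective eye height is hD/d. The distance from the vanishing point gets its own column.

Next I'll divide every judged width by subjective height and by geometric height, all in centimeters, and compare conditions within volunteers, with confidence intervals. Both ratios go in my report.

If the subjective ratio holds clearly steadier, it is the first one I'll try for the team's predictions. If both wander, I'll look into the other size cues and shortlist aisles from the widths judged in each particular version.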